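Colour develops when lysine hydrochloride is added to stop glutaraldehyde cross-linking. It develops fastest at a middling dose and more slowly with a large excess, probably because salt comes in with the lysine. In general, a poor result at a generous dose need not mean that the dose was too small.

Exercise.

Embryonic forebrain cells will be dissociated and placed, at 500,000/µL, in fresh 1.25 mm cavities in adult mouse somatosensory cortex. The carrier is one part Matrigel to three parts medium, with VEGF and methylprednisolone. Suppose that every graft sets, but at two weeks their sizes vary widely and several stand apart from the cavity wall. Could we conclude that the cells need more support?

Solution. Only one level of the supporting ingredient is tested, so we cannot tell on which side of its optimum we stand. Matrigel corresponds to the lysine, and fill to the speed of colouring. If we are already beyond the peak, the proposed conclusion sends us the wrong way.

For these grafts, that is plausible. Both 1:3 and 1:2 can produce such defects, whereas 1:4 still sets, despite probably missing the usual 3–4 mg/mL guideline, and tends to give larger, more uniform grafts. The reason is untested, and other laboratories have mixed results. When grafts set but leave gaps, try dilution first: repeat 1:3 alongside 1:4 and 1:5 from one lot, and score area, variation and wall contact after two weeks.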